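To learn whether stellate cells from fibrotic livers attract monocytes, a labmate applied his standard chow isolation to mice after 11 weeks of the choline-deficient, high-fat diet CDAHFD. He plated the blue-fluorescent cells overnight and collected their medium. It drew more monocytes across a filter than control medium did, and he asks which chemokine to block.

Conditioned medium collects products from everything in the well, and CDAHFD livers can contribute bacteria, probably gut-derived, however cleanly one works. Bacterial products could explain this migration. Before choosing a chemokine, repeat both groups with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in all buffers after the EGTA perfusion. Continue antibiotics in culture and test for bacteria and endotoxin, which may persist. Separately collect the delicate, droplet-filled cells that also fluoresce green. These are probably stellate cells, but check desmin, CD45 and F4/80 before crediting them with any secretion.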